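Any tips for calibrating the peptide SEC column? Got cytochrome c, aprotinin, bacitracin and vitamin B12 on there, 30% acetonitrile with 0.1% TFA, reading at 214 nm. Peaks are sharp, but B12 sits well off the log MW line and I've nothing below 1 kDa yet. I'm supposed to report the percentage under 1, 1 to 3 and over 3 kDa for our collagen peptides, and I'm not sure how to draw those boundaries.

Drop B12 from the fit and add some small peptides. B12 is a compact cobalt complex that doesn't behave like a peptide of the same mass, so sitting off the line doesn't suggest a column fault. Your mobile phase and wavelength are fine, but with bacitracin (1,423 Da) as the lowest standard, the 1 kDa boundary would be an extrapolation.

- Add triglycine (189 Da), reduced glutathione (307 Da) and oxidised glutathione (613 Da) for the low end.
- Add bradykinin (1,060 Da) and oxidised insulin B chain (3,496 Da), which sit close to your two boundaries.
- Inject each separately first, at about 0.2 to 0.5 mg/mL in mobile phase, using the same volume and flow as for samples.

Fit log MW against retention time at the peak apex and check the residuals. Leave out cytochrome c if it elutes in the void, and don't be surprised if cyclic bacitracin or tightly folded aprotinin deviates a little. Then solve the fit for log MW values of 3.000 and 3.477 to get the 1 and 3 kDa times.

On each sample trace, draw one baseline under the whole peptide envelope and drop verticals at those times, even if they cut through a peak. Area before the 3 kDa time is over 3 kDa, including any void peak, area between the lines is 1 to 3 kDa, and the remainder is under 1 kDa. Divide each by the total. Use a blank and a glycine injection to set a consistent end point, so that salt and solvent peaks don't inflate the smallest fraction.

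Report the results as percentage of 214 nm area by apparent molecular weight, naming the standards, because collagen peptides run somewhat differently from them and free amino acids are undercounted. Run one retained collagen hydrolysate with every batch, since a small retention shift can move the percentages noticeably.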